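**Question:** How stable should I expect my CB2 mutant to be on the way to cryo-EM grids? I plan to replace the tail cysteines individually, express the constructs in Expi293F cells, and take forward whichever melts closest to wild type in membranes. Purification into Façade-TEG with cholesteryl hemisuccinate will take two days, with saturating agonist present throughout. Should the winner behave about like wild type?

**Best answer:** Most people would warn about losing ligand during washes, but you have saturating agonist at every stage. The weak link is that you select under one set of conditions and predict performance under another. Surroundings can conceal a structural defect, and a screen cannot penalise what it cannot see. They can also expose a weakness that is irrelevant elsewhere.

Your bilayer screen may therefore promote a mutant that deteriorates in micelles, leaving you blaming grid preparation. The direction has to be learned by measurement, and for CB2 it is unfavourable. Replacing the palmitoylated helix 8 cysteine spares membrane stability but strongly destabilises the purified protein. Replacing a nearby cysteine can cost roughly 8 °C in membranes and very little in detergent. The evidence is limited, but your rule could select exactly the wrong one.

Drop the membrane shortlist. Take every functional mutant and wild type through a small purification, keeping agonist and cholesteryl hemisuccinate equal. Follow activity over time at about 41 °C, and use a ramp of 1 °C per minute as a second comparison. Establish where the palmitate sits by tandem mass spectrometry of unreduced digests, retain that cysteine, and let the purified samples decide what goes onto grids.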